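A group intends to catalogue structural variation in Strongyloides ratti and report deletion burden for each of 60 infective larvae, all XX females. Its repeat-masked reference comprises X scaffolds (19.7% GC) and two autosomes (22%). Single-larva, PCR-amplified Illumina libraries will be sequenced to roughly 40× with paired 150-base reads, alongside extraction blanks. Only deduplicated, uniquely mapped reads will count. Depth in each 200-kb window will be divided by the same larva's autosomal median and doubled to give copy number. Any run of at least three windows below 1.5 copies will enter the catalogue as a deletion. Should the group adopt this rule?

A threshold of 1.5 copies calls a deletion wherever depth stays more than 25% below the autosomal median for 600 kb. At 40×, each window holds tens of thousands of reads, so sampling noise will hardly ever do that. The concern is whether intact windows all have the same expected depth.

Suppose the catalogue fills with deletions, many on X. Male hemizygosity cannot explain them because every larva is XX. Blanks address reagent contamination, and deduplication removes repeated counts of one molecule. But deduplication cannot restore molecules that amplified too poorly to be sequenced. PCR tends to underrepresent very AT-rich fragments, and around 20% GC the loss can be steep. The X scaffolds, at 19.7%, are being judged against autosomes at 22%, with individual windows likely to differ further. Intact sequence could therefore cross the threshold, although labs' results are mixed on whether so small a GC gap appreciably lowers X depth.

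Would requiring three consecutive windows help? Not much, because composition can remain skewed over long regions. Masking and unique mapping can likewise depress whole repeat-rich regions unless depth is calculated over callable bases. And since amplification bias varies among single-larva libraries, apparent differences in deletion burden could really be differences in library quality. The GC averages alone cannot tell us how large this effect will be, but the rule has no protection against it.

What if almost nothing is called? A heterozygous deletion should sit near one copy and ordinarily be detected if it spans the required windows. Much shorter events would be missed, so an empty catalogue would speak only to very large deletions.

The group should not adopt the rule as written. It should estimate expected depth over callable bases from each library's own relationship between fragment GC and coverage, then apply the threshold to corrected values. Before counting the surviving runs, it should examine their alleles in the same reads. Runs retaining well-supported, balanced heterozygous sites still have two copies and should be dropped, while those near one or zero copies without such sites can enter as depth-supported deletions.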